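To measure scarring around a brain implant, investigators image collagen on the retrieved electrodes. However, the brain's normal surface membrane also contains collagen and can come away during removal, inflating the score. Matching its blood vessels to a photograph taken before implantation reveals its origin.

Whenever two tissues share a label, telling them apart requires an unrelated characteristic.

**Worked case**

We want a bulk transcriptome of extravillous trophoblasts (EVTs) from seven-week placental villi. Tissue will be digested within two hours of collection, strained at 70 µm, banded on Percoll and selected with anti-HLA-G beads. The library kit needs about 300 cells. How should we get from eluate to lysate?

HLA-G, like collagen, is the sole evidence of identity. The neighboring tissue here is syncytiotrophoblast, the fused covering of the villi, and including it would make EVTs seem richer in hormone transcripts than they are. If a piece held ten times an EVT's RNA, 2% contamination would supply about 17% of the total. Membrane can be excluded from an image afterwards, but pooled RNA cannot be sorted by origin.

Syncytial fragments do reach the eluate despite straining and Percoll, probably helped by their weak HLA-G positivity, though trapping is also possible. Examine an aliquot by bright field with Hoechst. Fragments measure about 25–80 µm and hold 5–15 nuclei in one cytoplasm. Spread the suspension thinly and collect 300 small, mononucleated cells by micropipette, saving some fragments separately. Wash the cells in cold PBS and lyse immediately. They should show high HLA-G and MMP2, with CGB hormone transcripts far below the fragments' level.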